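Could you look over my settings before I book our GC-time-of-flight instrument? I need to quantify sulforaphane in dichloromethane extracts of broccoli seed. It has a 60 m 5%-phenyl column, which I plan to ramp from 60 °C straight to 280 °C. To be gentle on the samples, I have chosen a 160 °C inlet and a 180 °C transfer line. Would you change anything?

Change the oven, because sulforaphane can decompose during its minutes in a hot column, however cool the inlet. Hold at 150 °C until it has fully eluted, then ramp. Brief heat matters less, so use a 225 °C inlet at 20:1 split and a 250–290 °C transfer line.

The evidence comes from one instrument, so check yours with a pure standard. Trace the product, 3-butenyl isothiocyanate (m/z 113), throughout the run. Column loss makes a broad hump just before sulforaphane, which inspecting only the product's early peak misses. If you see it, lower the hold temperature.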